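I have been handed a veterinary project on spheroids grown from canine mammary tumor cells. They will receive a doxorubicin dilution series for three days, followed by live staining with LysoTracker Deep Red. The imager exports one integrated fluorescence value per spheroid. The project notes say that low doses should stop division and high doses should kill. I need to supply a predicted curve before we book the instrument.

Most people would first draw a hump, with stressed cells accumulating lysosomes before higher doses kill them. But I am integrating over a spheroid whose living rim holds the dye. Arrest leaves less tissue than in growing controls, and slight brightening is unlikely to compensate. I will therefore predict a decline beginning at growth-inhibiting doses, with a second drop if killing requires much more drug. I cannot assume this transfers to dog cells, so I will normalize fluorescence and ATP from the same wells to vehicle and check that they fall together.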